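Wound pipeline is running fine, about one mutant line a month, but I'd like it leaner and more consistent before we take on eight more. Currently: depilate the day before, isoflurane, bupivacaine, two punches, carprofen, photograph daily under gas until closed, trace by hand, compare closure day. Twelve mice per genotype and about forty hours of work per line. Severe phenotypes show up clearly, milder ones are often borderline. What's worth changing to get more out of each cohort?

Two things may be hiding mild phenotypes: bupivacaine and your endpoint. Bupivacaine injected at the site can slow early closure for days and erase a genotype difference, even when both groups get it. This may not hold everywhere, so first randomise both genotypes of one borderline line to bupivacaine or saline, with identical, vet-agreed systemic analgesia. If it slows wild types and narrows the gap, drop it. Until then, treat overlapping curves as unresolved.

Replace closure day with the healing curve. Closure day is coarse and depends on when the scab falls off. Normalise each wound to day 0, average the two per mouse, and compare area under the curve, analysing days 0 to 5 separately. Try this on your existing tracings first, which will also help show whether twelve mice are needed.

Then I would make these changes:

- Photograph on days 0, 1, 3, 5, 7 and 10, with a final check on day 14. This roughly halves imaging and anaesthesia, and thinning your old data will show what you lose.
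- Fix the camera height, lighting and posture, with a scale at wound level and a coded ID in frame. Crossed polarisers remove glare.
- Train ilastik or a small segmentation model on your old images, then correct outlines blind to genotype.
- Use littermates balanced by sex at seven to nine weeks, when back skin is usually in telogen. Avoid dark anagen patches, which heal faster.
- Keep one operator per cohort, with a position template and fresh punches.

A mixed model is better if you often miss time points. For lines that stay borderline, add a small day 5 histology cohort, since photographs mostly report contraction. Splinting is only worth the extra labour when you specifically suspect an epithelial defect.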